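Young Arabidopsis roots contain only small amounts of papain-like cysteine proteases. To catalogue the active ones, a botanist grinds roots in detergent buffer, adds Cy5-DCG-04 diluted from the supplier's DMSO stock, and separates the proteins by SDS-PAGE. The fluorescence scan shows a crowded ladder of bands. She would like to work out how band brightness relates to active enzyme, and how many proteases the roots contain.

Each band's fluorescence equals active-site labelling plus nonspecific labelling. Scarce proteases make the first term small, so the second can dominate. The standard probe is an ethyl ester, which extracts may hydrolyse poorly and which can label many unrelated proteins. Competition reveals that term without shrinking it.

Therefore, convert the probe to its free acid first: incubate it for one hour in 10 mM NaOH and 10% DMSO. Label at 1 µM and pH 5.5, counting only E-64-sensitive bands. The benefit is unconfirmed in roots, so compare both forms, with and without inhibitor.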